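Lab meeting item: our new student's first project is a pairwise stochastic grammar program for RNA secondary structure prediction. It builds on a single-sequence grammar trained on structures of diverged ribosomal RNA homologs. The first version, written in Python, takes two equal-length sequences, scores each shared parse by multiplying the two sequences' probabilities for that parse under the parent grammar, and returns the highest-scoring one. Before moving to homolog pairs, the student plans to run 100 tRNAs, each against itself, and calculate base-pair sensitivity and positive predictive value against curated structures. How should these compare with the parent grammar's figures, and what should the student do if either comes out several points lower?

Pairwise methods usually gain accuracy from compensatory substitutions, and a model trained on diverged pairs can do worse on identical sequences because it expects changes that never appear. That might seem to excuse a drop here, but it requires parameters describing how two sequences differ. Your program has none. The parent was trained on diverged homologs, but it still scores one sequence at a time.

For a sequence against itself, each parse receives its parent probability squared. Squaring preserves the order of nonnegative numbers, so the best parse is unchanged. The predicted structures, sensitivity and positive predictive value should therefore match those from the parent's highest-probability parses on the same 100 tRNAs.

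Training on ribosomal RNA may limit accuracy on tRNA, and errors in the curated structures may lower the scores, but both affect the two programs equally. Exactly tied parses could be resolved differently, although that is unlikely to cost several points and is easy to recognize from the scores. Underflow should not arise in ordinary Python floats at tRNA length: even a parse probability of 10 to the minus 80 remains representable when squared. The comparison does need to be like for like, since parent figures from another test set or from posterior decoding need not match.

If either figure is lower, the student should run both programs through the same evaluation, take the shortest tRNA on which they disagree, and compare their dynamic programming tables. Every pairwise log score should be twice the parent's, within rounding, and the first mismatch locates the fault. If the tables agree, the difference lies in traceback or tie-breaking.

A deficit of several points in that matched comparison almost certainly means a bug, and it should be fixed before moving to homolog pairs.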